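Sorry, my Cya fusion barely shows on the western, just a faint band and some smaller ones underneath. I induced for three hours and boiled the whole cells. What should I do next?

My best bet is that the fusion is being degraded, so try a gentler, shorter induction next. Grow to an OD600 of about 0.5, induce at 25 to 30°C with your usual inducer concentration and a tenth of it, and sample at zero, one and three hours. Chill the samples, pellet them, and heat immediately in SDS sample buffer for five minutes at 95°C. Load equal amounts, about 0.1 OD units per lane, alongside the strain without plasmid and a Cya fusion that works, if you can borrow one.

That blot should separate the possibilities. Smaller bands that also appear without plasmid are antibody background. If they build up while the full-length band fades, it is proteolysis, and you should harvest earlier and cooler. Coexpress the protein's secretion chaperone if it has one, as many effectors are unstable without it. A constant, sharp smaller band could instead be an internal translation start. The Cya domain adds roughly 45 kDa, so a band near that size suggests the reporter alone.

If the control is strong but yours stays faint throughout, suspect weak expression or toxicity. Check the ribosome binding site and junction sequences, use a fresh transformant, and see whether growth stalls on induction. If the control is faint too, try fresh antibody and check the transfer with Ponceau, since large fusions often do better with overnight wet transfer. If your protein has membrane segments, also heat a duplicate sample at just 37°C for 30 minutes, because boiling can aggregate it.

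Should nothing improve, try a shorter fusion that retains the secretion signal, typically the first 100 or so residues for a type III effector. However, a faint band of the right size is often enough, because the cAMP assay is very sensitive. I would run a pilot now with a positive control and a secretion-deficient strain. A clear positive would be useful, though a negative would mean little until expression improves.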